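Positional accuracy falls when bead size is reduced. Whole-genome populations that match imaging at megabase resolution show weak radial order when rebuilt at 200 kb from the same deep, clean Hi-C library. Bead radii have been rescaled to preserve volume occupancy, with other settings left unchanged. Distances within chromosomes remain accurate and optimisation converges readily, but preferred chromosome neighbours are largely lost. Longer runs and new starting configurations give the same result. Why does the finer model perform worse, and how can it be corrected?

The likeliest cause is that the unchanged contact probability cutoff now excludes most interchromosomal contacts. Each 1 Mb pixel becomes 25 pixels at 200 kb, so diffuse trans signal falls below the threshold while strong cis contacts survive. Chromosomes therefore fold correctly and converge easily, but lose the many rare contacts that together determine their neighbours and radial positions.

To confirm this, compare trans restraints per structure, and the fraction of trans signal retained, at both resolutions.

- If retention has collapsed, lower the trans cutoff in stages, for example from 0.01 through 0.005 to 0.002, aiming for the fraction retained at 1 Mb. Converge at each stage, but don't stop early because violations are low, as they ignore omitted contacts. The best cutoff can vary with the method, so check whether radial profiles still shift more between cutoffs than between independent runs.
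- If the lower cutoff admits pixels supported by only one or two reads, estimate trans probabilities at 1 Mb and distribute them among the finer beads, keeping cis data at 200 kb.
- If retention is similar, check the contact distance and probability scaling. Preserving occupancy shrinks bead radii to about 58%, so any distances specified in absolute units need revisiting.

Test the setup on a few hundred structures, but compare cutoffs with 1,000 or more, since a probability of 0.002 represents only about one contact in 500. Coarsen the results to 1 Mb for comparison, and reserve some imaging data for final validation.

If order remains weak, subdivide the successful megabase structures and refine them while retaining their coarse trans restraints.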